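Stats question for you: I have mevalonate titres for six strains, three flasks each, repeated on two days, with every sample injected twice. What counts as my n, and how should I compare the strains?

Your experimental unit is the flask, so n is 6 per strain, in two blocks of three, provided each flask was a separately grown culture. Average the duplicate injections, since they only measure instrument precision. If each day's three flasks shared one starter, they are closer to technical replicates, and you have only two independent biological replicates per strain.

I'd analyse the 36 flask values like this:

- Plot every flask by strain, coloured by day, to see whether the ranking holds on both days.
- Log-transform the titres if the spread grows with the mean, which also lets you express differences as fold changes.
- Fit an ANOVA with strain and day as factors. Treat day as a fixed block, because two days are too few to estimate a random effect well. In R, that is lm(log(titre) ~ strain + day), with both coded as factors.
- Use Dunnett's test to compare each strain with the parent, or Tukey's if all pairs matter. The emmeans package handles both. Report the fold changes with 95% confidence intervals.
- Check the residuals, and add a strain by day interaction to test consistency. If it is substantial, show the days separately and be cautious about an overall ranking.

If the flasks shared starters, average them to one value per strain per day and fit the same model, without the interaction, to those 12 means. That leaves five residual degrees of freedom, so small differences will be hard to detect, and a nonsignificant result won't show that two strains are equivalent.

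In the legend, spell out the design, for example "three flasks on each of two days, with each point the mean of two injections", and say how the starters were prepared. To separate close contenders, another day or two from fresh colonies will help more than extra flasks or injections. Randomise shaker positions and injection order when you do, so that drift cannot masquerade as a strain effect.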